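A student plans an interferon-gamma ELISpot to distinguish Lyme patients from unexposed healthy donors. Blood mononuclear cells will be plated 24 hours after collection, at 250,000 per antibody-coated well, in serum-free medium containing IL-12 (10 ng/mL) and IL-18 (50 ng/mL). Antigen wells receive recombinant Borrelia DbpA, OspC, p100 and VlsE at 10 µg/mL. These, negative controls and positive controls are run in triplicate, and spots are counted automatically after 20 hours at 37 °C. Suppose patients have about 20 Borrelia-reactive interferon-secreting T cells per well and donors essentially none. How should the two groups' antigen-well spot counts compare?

A blood mononuclear cell first spends a day waiting, during which it may lose some responsiveness, particularly if activated granulocytes accumulate around it. That could reduce the 20 specific spots, but would usually leave many cells functional.

On plating, it meets IL-12 and IL-18 at strongly stimulating concentrations. For a natural killer cell, this pair is a sufficient instruction to secrete interferon-gamma without any antigen. Within minutes its receptors signal through STAT4 and NF-kappaB, within hours secretion begins, and it continues overnight. Mucosal-associated invariant T cells and some other memory T cells respond similarly. By the time of measurement, secretion no longer identifies a cell that recognised Borrelia.

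Only a few hundred such cells would be needed to obscure 20 specific spots. At roughly 5–15% of mononuclear cells, natural killer cells alone number about 12,000–38,000 per well. Even if only a tenth responded after the delay, they would produce over a thousand spots, around or beyond the reader's counting limit.

Patients and donors should therefore both show crowded or confluent antigen wells, with no reliable difference between groups. Negative controls in the same medium will look much the same, and subtraction cannot recover 20 spots from that background. The student should omit IL-12 and IL-18, plate sooner if possible, and confirm low backgrounds in unstimulated wells. Only then could patients show up to about 20 spots above background and donors approximately none.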